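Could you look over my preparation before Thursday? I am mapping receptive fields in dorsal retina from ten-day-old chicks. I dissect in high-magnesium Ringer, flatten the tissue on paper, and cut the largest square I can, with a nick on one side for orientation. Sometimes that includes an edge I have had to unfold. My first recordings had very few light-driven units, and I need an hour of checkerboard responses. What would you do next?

Change the cut to a rounded outline with no corners or nick. Chick retina is prone to spreading depression, a depolarising wave that often begins at a corner and can shut down responses everywhere, despite your magnesium. That may explain your low yield.

On Thursday, note where the slab folds and leave that area out, even if it flattens again. Take a disc 2–3 mm wide, or smaller if needed, and draw its orientation. The benefit of rounding has not been measured separately, so look for travelling cloudiness and test flash stability before starting checkerboards.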